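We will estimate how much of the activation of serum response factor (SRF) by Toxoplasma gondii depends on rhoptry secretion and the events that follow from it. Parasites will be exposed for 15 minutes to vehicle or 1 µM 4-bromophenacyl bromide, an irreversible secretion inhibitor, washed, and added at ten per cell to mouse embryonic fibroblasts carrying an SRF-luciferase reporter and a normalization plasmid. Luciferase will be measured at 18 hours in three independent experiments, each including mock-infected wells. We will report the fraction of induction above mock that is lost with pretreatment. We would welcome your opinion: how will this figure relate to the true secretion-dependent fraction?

My first question is whether the inhibitor could reach the fibroblasts and suppress the reporter directly, since it is a reactive alkylator. But it starts at only 1 µM, and washing followed by dilution into the wells should leave roughly nanomolar levels or less. Covalently bound inhibitor stays with the parasites, and serum proteins and cellular thiols will consume residual free compound. Host inhibition would require orders of magnitude more carryover than I expect.

Next I consider that treated parasites also fail to invade, so they lose vacuole formation, later effector export and replication. That would confound a claim about a particular rhoptry protein. Your quantity includes the events following secretion, however, so those losses belong in it. Off-target injury would inflate the estimate only if it also removed a substantial secretion-independent stimulus, and this brief, low-dose treatment should largely spare attachment and microneme release.

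Finally, I wonder about parasites that escape inhibition. At ten per cell, a few escapees could retain a disproportionate share of a saturating response. Still, the block should be strong and is irreversible, and parasites stranded outside cells lose infectivity within hours, leaving little opportunity for recovery. I would expect a modest residual signal, whose source you can gauge by counting vacuoles in parallel wells.

I therefore expect your figure to approximate the true secretion-dependent fraction at this dose and time, erring somewhat low if inhibition is incomplete. Using normalised values, report (vehicle − pretreated)/(vehicle − mock) as the fraction dependent on rhoptry secretion and its consequences, including invasion.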